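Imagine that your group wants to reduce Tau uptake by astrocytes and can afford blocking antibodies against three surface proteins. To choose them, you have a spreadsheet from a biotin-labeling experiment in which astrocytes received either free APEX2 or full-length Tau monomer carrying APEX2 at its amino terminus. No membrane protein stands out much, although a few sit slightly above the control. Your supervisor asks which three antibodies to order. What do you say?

You say that the order should wait, because that ranking means something only if the probe bound the cells. We tend to think that Tau will bind as long as its basic repeats can reach heparan sulfate. Yet putting roughly 27 kilodaltons of enzyme on its N-terminus can remove detectable binding altogether. The likely explanation is that the enzyme hides a membrane-binding region there. Your top three proteins could simply be noise, and you cannot rely on more probe or a floppier linker to help.

First, review what each end of your ligand does. For Tau, that points you to tagging the C-terminus. This is the decision that matters most.

Second, purify that fusion, the original one and the enzyme alone.

Third, save your astrocytes and use a convenient line, such as neuroblastoma cells. Apply all three proteins at matching molar doses below and above 200 nanomolar. Allow thirty minutes at four degrees Celsius in serum-free medium, then wash cold.

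Fourth, immunoblot what remains next to what you added. If you read peroxidase activity instead, normalize to each preparation's specific activity, or dead enzyme will look like lost binding.

Fifth, take fusion signal minus free enzyme signal at every dose, and keep the orientation for which that difference rises. One flat curve suggests tag interference. With two, you must try untagged Tau before blaming the cells.

Sixth, repeat the astrocyte labeling with the working fusion, biotin-phenol and peroxide, and rank proteins by enrichment over free enzyme.

Finally, confirm candidates by co-immunoprecipitation with enzyme-free Tau, binding to purified ectodomains, and knockdown followed by an uptake assay. Test heparin too, since dependence on heparan sulfate varies among cells. Now you can choose antibodies.

Bear in mind that masking has not been shown directly, and the evidence is narrow. Small tags, other linkers or fibrils may behave differently, which is why you compare both ends yourself.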